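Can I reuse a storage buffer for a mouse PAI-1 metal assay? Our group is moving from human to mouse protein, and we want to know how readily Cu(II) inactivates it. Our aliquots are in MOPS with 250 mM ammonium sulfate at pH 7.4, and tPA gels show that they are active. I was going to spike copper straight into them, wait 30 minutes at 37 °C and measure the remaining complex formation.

Your band intensities will arise from whatever protein survives incubation, and survival reflects the buffer as well as the copper. For human PAI-1, the 30-minute midpoint is approximately 150 µM copper in 100 mM ammonium sulfate, but exceeds 1000 µM in 250 mM. Direct spiking could thus make your protein look resistant.

Store it cold as supplied, then dilute 2.5-fold with MOPS lacking ammonium sulfate just before exposure. Titrate 5–1000 µM copper at both salt levels, matching protein concentration and pH, and normalise each series to its own incubated copper-free sample. This comparison matters because the mouse protein may behave differently.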